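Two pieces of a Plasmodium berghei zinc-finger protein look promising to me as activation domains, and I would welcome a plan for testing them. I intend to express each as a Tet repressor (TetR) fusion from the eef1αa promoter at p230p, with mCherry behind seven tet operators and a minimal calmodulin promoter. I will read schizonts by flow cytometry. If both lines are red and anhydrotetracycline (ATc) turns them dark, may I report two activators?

A hasty report would credit both pieces with signal that might need neither. In these schizonts, TetR with no activation domain can give about as much fluorescence as a fusion that ATc shuts off. The drug releases the entire protein from the operators, so darkening cannot tell you which part was working.

Build a third line expressing TetR alone, with the same promoter, locus and reporter. Integrate all three as single copies and clone by limiting dilution. Include wild-type, no-operator and constitutive reporter controls.

Give one group of infected mice 0.2 mg/ml ATc in light-protected 5% sucrose water for 36 hours, and leave another untreated. Culture their parasites for 14 to 24 hours with or without 1 μg/ml ATc, respectively. Purify schizonts on Nycodenz, stain with Hoechst 33342 for 15 minutes, collect 10,000 events and gate on Hoechst.

Across three independent experiments, compare each untreated fusion's mean mCherry with that of untreated TetR alone. List a piece that ties as unproven, since its fusion could be active but scarcer. Report as an activator only a piece that significantly exceeds TetR alone.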